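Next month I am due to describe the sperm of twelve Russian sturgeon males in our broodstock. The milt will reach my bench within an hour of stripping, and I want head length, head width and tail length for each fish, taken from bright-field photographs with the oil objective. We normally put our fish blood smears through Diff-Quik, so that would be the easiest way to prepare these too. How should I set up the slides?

I need true head sizes and visible tails on one slide, and Diff-Quik won't give me both. On fresh sperm of this species, its standard schedule swells heads, and a minute per solution swells them markedly. Treating all twelve fish alike would leave that bias in every one. Five-second dips avoid visible swelling, but then I could barely see the tails. Plain eosin has much the same drawbacks.

So I need to order Spermac, which shows both parts clearly. I'll immerse each smear in its fixative for 5 minutes and air-dry it at 37 °C for 15 minutes. Solutions A, B and C follow for 1 minute each, with a tap-water wash after each and a final air-dry. I'll copy all of that, since I can't credit the result to the dyes alone.

Fixation may shrink cells slightly, so I'll measure about 30 heads and tails from one male on coded images and compare them with his unstained, unactivated sperm under phase contrast. The broodstock slides will go through the full Spermac procedure.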